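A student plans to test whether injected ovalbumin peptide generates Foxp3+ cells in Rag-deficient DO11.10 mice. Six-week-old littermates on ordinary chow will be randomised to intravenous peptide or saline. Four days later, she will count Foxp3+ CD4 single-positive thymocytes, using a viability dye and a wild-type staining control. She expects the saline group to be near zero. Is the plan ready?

The design treats animals given no stimulus as unstimulated. That can mislead wherever the environment offers a substitute, because a control that has already responded makes the addition look less important. In this strain, the untreated intestine can hold a higher Treg percentage than wild type, probably through cross-reactive food or microbial antigen. Not every laboratory finds this, so intestinal work needs a baseline check for each tissue and diet.

For such a background to arise, however, the substitute must act on the cells being counted. The student is counting thymocytes. The untreated thymus lacks a selecting agonist for this receptor, and Rag deficiency prevents other receptors from forming. Thymic Foxp3+ cells are therefore essentially absent even when the gut contains many.

Her expectation is sound. She should keep the ordinary chow, run the experiment as written and compare peptide directly with saline.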